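Tether-and-release assays are meant to time protein transport inside cells. You free a fluorescent cargo with biotin and wait for it to arrive. But the clock also counts release, so if starvation slows that, every cargo on that tether looks late. You need one that requires no trigger.

Channel researchers meet something similar. A mutant channel ignores calcium, then ignores strontium, and seems dead twice over. Yet those similar ions suffer from the same damage, and chemically different cadmium can open it. Two tests that fail for one reason amount to little more than one test.

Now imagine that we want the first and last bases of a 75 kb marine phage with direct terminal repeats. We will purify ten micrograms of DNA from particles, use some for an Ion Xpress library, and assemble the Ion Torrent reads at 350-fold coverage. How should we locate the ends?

You might find where read edges pile up and confirm that coverage changes there. But both describe the same fragments, so they can be wrong in unison. Library preparation is our tether, and coverage is our strontium. Should the outermost DNA be scarce among those fragments, both signals retreat inward and we publish a truncated repeat.

No analogy gives the size of that error. Limited experience with Ion Torrent shows that it can be around 75 bp, even with the opposite end correct, and it remains unexplained. So use the peaks as approximate positions, and then bypass the library. Put an outward-facing primer in the repeat, 150–250 bp from each peak, and Sanger-sequence the particle DNA itself. One repeat copy runs out while the other continues, so the trace halves, with an extra A. Call the base before that A at each end, and recalculate the repeat.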